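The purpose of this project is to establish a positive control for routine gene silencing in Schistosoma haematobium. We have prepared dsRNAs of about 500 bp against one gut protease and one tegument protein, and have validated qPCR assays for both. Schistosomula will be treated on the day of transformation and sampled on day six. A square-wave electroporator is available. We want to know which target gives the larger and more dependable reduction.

The usual approach is to electroporate, assume the worms are loaded and wash them, but this may remove their main source of dsRNA. Newly transformed S. mansoni respond mostly to ongoing soaking, probably through almost immediate ingestion. In that species, a pulse and wash can be expected to cut gut transcripts by 0–15% and tegument transcripts by about half, against more than 75% for both by soaking alone. Washing could therefore make us reject a good control.

Findings are inconsistent across laboratories and may not transfer to S. haematobium, so we will test delivery before choosing. Each batch will supply four arms: soaked, pulsed then soaked, pulsed then washed, and pulsed before dsRNA addition. All will have irrelevant-dsRNA counterparts. Soaks will hold about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA.

Knockdown will be calculated within each batch as 1 − 2^(−ΔΔCt), with the washed arm estimating the pulse's effect alone. We will compare targets under the best delivery, omitting electroporation unless it improves on soaking.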